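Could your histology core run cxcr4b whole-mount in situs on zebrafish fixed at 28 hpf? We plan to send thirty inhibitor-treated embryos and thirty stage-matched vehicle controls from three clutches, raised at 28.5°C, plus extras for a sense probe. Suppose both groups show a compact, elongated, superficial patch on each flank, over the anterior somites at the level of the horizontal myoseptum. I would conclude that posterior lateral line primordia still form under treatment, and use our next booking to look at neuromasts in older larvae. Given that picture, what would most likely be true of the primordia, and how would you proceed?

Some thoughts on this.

Where should the primordium be at 28 hpf? It starts behind the ear and begins migrating at around 20 hpf. Its leading edge reaches about somite 5 at 24 hpf and somite 15 at 30 hpf. So I expect the tip near somites 10 to 12, with the rest trailing over a few somites. A patch on the front part of the trunk is broadly consistent with that, and your controls show the same picture.

Could another tissue produce it? The gene is also expressed in germ cells and parts of the nervous system. But germ cells lie deeper and more ventrally, near the yolk extension. Spinal neurons lie close to the midline. A compact, elongated, superficial patch on each flank at the myoseptum fits the primordium far better.

Could it be trapped stain? That would hardly give the same paired shape across three clutches, and the sense probe checks background. Could leftover transcript mark a structure that has gone? I doubt it. Dead cells would not hold an orderly patch along the migration route. Is general delay a concern? Stage matching limits it, and delay would not create a false primordium anyway. Thirty embryos per group are plenty to reveal a common failure of formation.

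How far does the conclusion reach? You are claiming only that the primordia form. Continued migration and neuromast deposition are later questions, and your next booking addresses them. The primordium normally reaches the tail tip at around two days, so larvae at three days should show the primary pattern.

I think it very likely that the primordia have formed under treatment and entered their normal path. I would run the in situs as proposed. Given that picture, I would use the next booking to compare neuromast number and position in the older larvae.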